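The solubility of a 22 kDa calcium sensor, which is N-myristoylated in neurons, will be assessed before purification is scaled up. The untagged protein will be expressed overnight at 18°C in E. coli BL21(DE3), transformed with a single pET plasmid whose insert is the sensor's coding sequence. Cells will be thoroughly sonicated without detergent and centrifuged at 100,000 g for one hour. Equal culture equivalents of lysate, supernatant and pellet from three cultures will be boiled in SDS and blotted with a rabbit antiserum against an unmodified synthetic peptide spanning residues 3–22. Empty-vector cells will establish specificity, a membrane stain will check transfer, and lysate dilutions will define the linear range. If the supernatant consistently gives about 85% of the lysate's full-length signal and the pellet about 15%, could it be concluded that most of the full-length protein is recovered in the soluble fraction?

The antiserum recognizes a stretch immediately beside the myristoylation site at glycine 2, and it was raised against an unmodified peptide. If the cells contained both acylated and unacylated sensor, it might preferentially detect the unacylated form and undercount a modified population in the pellet. That requires a source of the modification, however. E. coli has no N-myristoyltransferase, and the only plasmid supplies just the sensor. The protein should therefore be unmyristoylated in every fraction. Boiling in SDS also removes differences in folding that might otherwise hide the epitope in one sample.

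The fractionation leaves little room for a false soluble signal. An hour at 100,000 g sediments inclusion bodies and membrane fragments, and no detergent is present to carry insoluble protein into the supernatant. Thorough sonication limits the number of unbroken cells, and any survivors would add to the pellet, making solubility look lower. Small oligomers could remain in suspension, but they belong to the soluble fraction as defined here, and the proposed conclusion makes no claim about folding or activity.

The measurement is similarly well supported. Empty-vector cells address a bacterial band of the same size, the membrane stain would expose uneven transfer, and the dilution series guards against saturation. Equal culture equivalents make the fractions directly comparable. Fragments lacking the N terminus would escape detection, but they are outside a claim about full-length protein. Finally, the supernatant and pellet together account for the lysate signal, which argues against appreciable loss during handling or a poorly resuspended pellet. Ordinary blotting error could move the estimate by several points, but it is very unlikely to turn a minority into 85% in three cultures.

The result would describe the unmyristoylated protein made under these expression and lysis conditions, which is the material being considered for purification. Its behavior in neurons does not bear on that assessment. It can be concluded with high confidence that most of the full-length protein is recovered in the soluble fraction, and the work should proceed as planned.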